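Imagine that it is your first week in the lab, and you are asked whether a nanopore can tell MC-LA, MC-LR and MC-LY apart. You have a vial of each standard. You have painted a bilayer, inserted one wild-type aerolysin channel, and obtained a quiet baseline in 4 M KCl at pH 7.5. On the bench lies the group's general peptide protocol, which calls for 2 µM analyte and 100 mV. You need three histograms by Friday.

Bring the concentration down to tens of nanomolar before anything goes into cis. You want 50 nM for MC-LA and MC-LR, and 25 nM at most for MC-LY. Then set 160 mV for all three, because hydrophobic MC-LY stays too long at 100 mV.

Why not follow the sheet on the bench? You might expect more molecules to give you the same events, only faster. But aerolysin is very good at catching microcystins, and it can keep one for hundreds of milliseconds. Supply too many and you get a different kind of event, with two levels, which often never clears. Whether that reflects aromatic sticking or a second molecule entering is unsettled. Either way, your counter slows down, and you are tempted to add even more.

So watch the current itself. Does it drop once and come back? Then be patient, and collect over 500 events per congener on at least three pores. Does it step or stay down? Then dilute and check your voltage. My numbers rest on limited evidence, so let that inspection decide.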